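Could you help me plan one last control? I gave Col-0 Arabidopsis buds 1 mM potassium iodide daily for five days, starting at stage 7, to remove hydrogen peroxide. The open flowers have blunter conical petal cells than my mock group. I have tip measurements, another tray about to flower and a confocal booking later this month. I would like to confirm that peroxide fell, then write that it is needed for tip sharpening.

Stain for superoxide as well as peroxide. Repeated potassium iodide (KI) raises the superoxide signal in mature Arabidopsis petals, so your treatment probably shifted the balance of reactive oxygen species. A peroxide stain would look reassuring while missing that change. Since both raising and lowering these species can widen tips, your blunt cells could reflect less peroxide, more superoxide or both.

1. Divide the new tray into mock, KI and 5 mM n-propyl gallate groups, keeping your schedule. Propyl gallate scavenges superoxide.
2. Harvest at stage 14, when both signals normally peak. Split sibling petals between two dyes, each in 50 mM phosphate buffer, pH 7.4.
3. For superoxide, use 40 µM dihydroethidium (DHE) for 30 minutes. Excite at 514 nm and collect 520–600 nm.
4. For peroxide, use 10 µM CM-H2DCFDA for 30 minutes, followed by three buffer washes. Excite at 488 nm and collect 500–570 nm.
5. Set DHE gain on KI petals, which may saturate at settings chosen on mock. Set CM-H2DCFDA gain on mock. Check the remaining groups and lock the settings.
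6. Image the middle of the adaxial blade, avoiding the flat basal cells.
7. For each dye, subtract background and divide treated intensity by mock intensity.

Expect KI to give a ratio below one with CM-H2DCFDA and above one with DHE. Propyl gallate should dim DHE. The rise rests on images alone and results differ between labs, so check its direction and size in your plants. Neither dye is perfectly specific, so treat the ratios as relative.

If DHE rises, report both changes without assigning the shape to either. An untested follow-up is to titrate propyl gallate into KI until DHE matches mock, then see whether tips remain blunt. Stop at that match, because superoxide scavenging itself widens tips.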